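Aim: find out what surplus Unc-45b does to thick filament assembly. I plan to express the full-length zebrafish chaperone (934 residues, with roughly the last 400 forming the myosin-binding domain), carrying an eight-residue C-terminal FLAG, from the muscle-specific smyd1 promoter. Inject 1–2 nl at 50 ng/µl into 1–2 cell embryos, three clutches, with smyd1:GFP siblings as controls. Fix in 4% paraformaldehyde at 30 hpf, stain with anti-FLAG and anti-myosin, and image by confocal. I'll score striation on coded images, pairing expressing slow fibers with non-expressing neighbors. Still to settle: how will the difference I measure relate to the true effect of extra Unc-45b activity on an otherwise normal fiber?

Injected plasmid is inherited mosaically, so the smyd1 promoter will produce surplus Unc-45b in scattered muscle cells, on top of their endogenous supply. Slow fibers are mononucleate and well striated by 30 hpf. An expressing fiber and its neighbor therefore provide separate cells matched for age, axial position, fixation and staining.

Could the FLAG alter the chaperone, given that it follows the myosin-binding domain? To mislead us, it would have to disrupt folding or obstruct myosin binding. Eight hydrophilic residues at the end of a roughly 400-residue domain are unlikely to do either, and no native sequence is removed. It is reasonable to treat the tagged protein as active Unc-45b.

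The paired difference should thus be a fair estimate, in direction and approximate size, of the effect of surplus Unc-45b at the levels these fibers reach. Coded scoring limits observer bias, and the GFP siblings show whether injection and transgene expression alone disturb striation.

Go ahead as planned. Score myosin with the FLAG channel hidden, average the paired differences within each embryo, and compare them with the equivalent GFP differences across all three clutches. Plasmid dose will vary between fibers, so also plot score against FLAG intensity. Poorer striation in FLAG-positive fibers, with normal neighbors and GFP fibers, will mean that excess Unc-45b disrupts thick filament organization cell-autonomously. Equal scores will mean that fibers tolerate this surplus through 30 hpf.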